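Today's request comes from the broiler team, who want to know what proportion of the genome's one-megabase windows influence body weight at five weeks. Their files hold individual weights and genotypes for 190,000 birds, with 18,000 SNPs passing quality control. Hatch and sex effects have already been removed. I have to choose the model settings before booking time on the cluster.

Would I need a thinned pilot to set the proportion? That helps when markers vastly outnumber records, where a common-variance window mixture can include almost every window, probably by fitting noise. But I have over ten birds per marker, so the concern doesn't apply.

I'll estimate it directly with every SNP, one common effect variance and a uniform prior. Each iteration will draw the proportion from Beta(1 + w, 1 + W − w), with w of W windows included. After ordinary convergence checks from dispersed starts, I'll send the mean and credible interval.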